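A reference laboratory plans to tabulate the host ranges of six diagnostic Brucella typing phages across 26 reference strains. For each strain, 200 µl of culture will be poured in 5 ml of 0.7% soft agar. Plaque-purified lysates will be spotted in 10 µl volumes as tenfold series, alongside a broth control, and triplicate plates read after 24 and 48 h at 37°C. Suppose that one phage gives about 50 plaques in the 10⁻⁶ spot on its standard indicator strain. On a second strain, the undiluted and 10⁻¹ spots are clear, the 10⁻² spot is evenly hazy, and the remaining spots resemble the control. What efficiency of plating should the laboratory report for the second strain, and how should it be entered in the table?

It helps to follow the phage from the tube to the lawn. Fifty plaques from 10 µl at 10⁻⁶ means your lysate contains 5 × 10⁹ PFU/ml on the indicator. You therefore delivered 5 × 10⁷ PFU in the undiluted spot, 5 × 10⁶ at 10⁻¹, 5 × 10⁵ at 10⁻² and 5 × 10⁴ at 10⁻³.

On the second strain, each particle can remain unadsorbed, attach without producing progeny, or multiply and spread. Only the last gives a plaque, but the second can still kill, through lysis from without or abortive infection. A spot initially covers very roughly 10⁵ to 10⁶ bacteria, so your first two spots supply several to hundreds of phage per cell, and the third around one. Killing without multiplication would give just what you describe: clearing, then even haze, then nothing. Lytic enzymes carried over in the lysate would dilute out similarly, and the broth control contains neither.

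Could productive infection be hidden at the reading step? Treating the 10⁻² spot as an endpoint might suggest an efficiency near 10⁻⁴, but that predicts about 50 discrete plaques there and five at 10⁻³. You see neither. Plaques too small to see remain possible, as do rare ones masked in the cleared spots, but neither provides a count. To settle it, plate the low dilutions in whole overlays and test whether phage numbers rise above input after incubation with this strain, titrating on the indicator.

I would report no measurable efficiency of plating, with a detection limit of about 2 × 10⁻⁵, based on less than one plaque per 10⁻³ spot, the most concentrated with an intact lawn. Enter it as "clearing at high concentration only, no plaques, probable lysis from without". Keep that reaction in the table because it is useful for typing, but do not score the strain as a productive host.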